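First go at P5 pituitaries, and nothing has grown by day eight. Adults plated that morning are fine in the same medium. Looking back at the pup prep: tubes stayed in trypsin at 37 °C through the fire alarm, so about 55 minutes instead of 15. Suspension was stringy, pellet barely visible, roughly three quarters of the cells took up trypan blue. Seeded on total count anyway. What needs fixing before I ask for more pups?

The digestion needs fixing. Those 55 minutes almost certainly killed most cells, and released DNA trapped survivors in the strings. Seeding on total count then gave a quarter of the intended live density.

1. Check digestion from 10 minutes and stop by 15 with serum or trypsin inhibitor, then triturate gently.
2. Include DNase I at about 50 µg/ml, with magnesium present, during trituration.
3. Aim for over 80% viability and seed on live count, pooling littermates or using smaller wells if necessary.
4. Keep cold quench within reach for interruptions.

That is enough to justify requesting one litter. If viability is still poor after a properly timed digest, switch to collagenase.

The adults show that your reagents work, but factor-rich adult medium can suppress neonatal mouse organoid formation. To check this at P5, plate half the next prep in your supplemented base with only RSPO1, EGF, SB202190 and cholera toxin at your usual doses.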